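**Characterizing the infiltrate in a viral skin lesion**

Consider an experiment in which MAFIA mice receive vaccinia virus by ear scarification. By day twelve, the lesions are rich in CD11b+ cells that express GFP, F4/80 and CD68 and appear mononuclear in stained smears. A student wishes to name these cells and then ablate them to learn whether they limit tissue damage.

Several features confirm an identity only if competing cell types lack them. In infected skin, Ly6C+Ly6G+ cells can display the Csf1r reporter, F4/80, CD68 and a mononuclear appearance simultaneously. Their lack of CX3CR1 reporter expression nevertheless makes monocyte origin unlikely.

The familiar sequence of neutrophils followed by monocytes is also a poor guide. These Ly6G+ cells can be sparse initially, rise at around five days and predominate after a week. A panel without Ly6G may thus misname the largest population in a late lesion.

The essential step is to resolve Ly6G and Ly6C before interpreting anything else.

1. Include both antigens in the panel. Detect Ly6G with 1A8, as RB6-8C5 (anti-Gr-1) also recognizes Ly6C.
2. Select CD11b+ singlets, excluding cells bearing CD19, CD90 or NK1.1.
3. Draw Ly6C+Ly6G− and Ly6C+Ly6G+ gates. Evaluate GFP, F4/80 and CD68 in each against fluorescence-minus-one controls.
4. Take the Ly6G− percentage as the upper limit for conventional monocytes/macrophages, allowing that it contains dendritic cells and eosinophils.
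5. Test uncertain subsets in a parallel CX3CR1-GFP cohort. Surface CD115 is no substitute, because it may be undetectable in digested inflamed skin.
6. Sample across the response, for example on days three, five, eight and twelve.

Ablation requires the same care. Both MAFIA ablation and clodronate liposomes can remove around three quarters or more of local CD11b+ cells. Since the Ly6G+ subset can itself protect tissue, worse damage need not reflect macrophage loss. Count both subsets afterward, and include anti-Ly6G and isotype groups.

Reserve "predominantly monocytes/macrophages" for infiltrates shown to be mostly Ly6G−. Describe atypical Ly6G+ cells by their markers, which do not prove them classical neutrophils, suppressor cells or a new lineage. The complete phenotype is known from a single viral model, and where staining reveals few Ly6G+ cells, this difficulty does not arise.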